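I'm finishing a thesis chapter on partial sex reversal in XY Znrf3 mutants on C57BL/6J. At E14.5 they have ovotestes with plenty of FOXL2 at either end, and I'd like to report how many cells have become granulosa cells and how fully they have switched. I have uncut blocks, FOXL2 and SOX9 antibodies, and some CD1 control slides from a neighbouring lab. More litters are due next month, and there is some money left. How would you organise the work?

Your main risk is counting supporting-like cells (SLCs) as granulosa cells. These Pax8-expressing cells normally sit near the rete, but in your mutant they expand, express Foxl2 and apparently reach the poles. Removing the rete and interstitium won't eliminate them. The overcount hasn't been measured in sections, and the staining below is unvalidated.

1. Collect stage-matched C57BL/6J XX and XY controls. CD1 testes commit earlier and look less feminised, so they would exaggerate your phenotype.

2. Co-stain FOXL2, SOX9 and PAX8, plus NR5A1 to define gonadal somatic tissue. Verify PAX8 in mesonephric tubules, but take your threshold from negative-control background. Be most careful here, because Foxl2-rich SLCs have the least Pax8.

3. Keep separate tallies for each pole, the centre and the mesonephric border. Call FOXL2 cells without SOX9 or PAX8 candidate granulosa cells, FOXL2/PAX8 cells possible SLCs, and FOXL2/SOX9 cells without PAX8 mixed.

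4. Work out 100 × candidates / gonadal somatic cells, then substitute all FOXL2-positive, SOX9-negative cells. These aren't lower and upper limits, since PAX8 occurs outside SLCs, while dim SLCs and precursors can pass as candidates.

5. Stain adjacent sections for Sox9/Fst or Col18a1/Sulf1, because SOX9 and FOXL2 proteins seldom coexist even in mixed cells. Wild-type E14.5 testes should show almost no mixed cells.

6. Spend the money on single-cell RNA sequencing of individual gonads. Cluster mutants with both controls and count granulosa cells, SLCs and precursors separately. No known marker cleanly distinguishes them, so without this your chapter should call the proportions provisional.

7. To assess completeness, rank genes by area under the ROC curve for wild-type granulosa versus other XX cells. Add them one at a time to a generalised linear model, retaining those that improve cross-validated discrimination, until it plateaus at roughly 25–50 genes. Repeat for Sertoli cells among XY cells. Plot both scores for every supporting cell, coloured by cluster, because SLCs can score highly as granulosa too.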